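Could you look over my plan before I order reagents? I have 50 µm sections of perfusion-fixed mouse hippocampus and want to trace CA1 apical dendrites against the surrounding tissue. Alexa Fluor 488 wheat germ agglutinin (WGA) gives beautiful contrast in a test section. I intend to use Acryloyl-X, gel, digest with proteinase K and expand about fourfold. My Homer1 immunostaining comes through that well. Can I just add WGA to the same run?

Order biotinylated WGA instead. Acryloyl-X generally holds antibodies, but lysine-poor WGA tends to wash out, so neither Homer1 nor your test section predicts its final brightness. Try 5–20 µg/mL overnight, wash, then give 10–20 µg/mL acrylamide-modified streptavidin overnight and wash again. Do this before gelling, so the streptavidin locks the pattern into the polymer. Anchor, gel, digest, remove the protease and add about 1 µM biotin-coupled fluorophore overnight. Wash and expand. These amounts are starting points and other groups have had mixed success, so first compare against your Alexa conjugate and a section without WGA.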